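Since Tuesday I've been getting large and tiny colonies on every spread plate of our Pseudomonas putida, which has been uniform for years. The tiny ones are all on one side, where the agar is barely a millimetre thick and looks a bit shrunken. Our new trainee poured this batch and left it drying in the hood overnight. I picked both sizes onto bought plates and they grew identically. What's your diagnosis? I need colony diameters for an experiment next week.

This is almost certainly uneven agar. The plates probably set on a slope, and the night in the hood dried the thin side further, leaving those colonies short of water and nutrients. Since size follows position and both types grew identically on bought plates, there is no reason to suspect your strain.

Discard the batch and pour another with the trainee. Check the surface with a spirit level, cool the agar to about 50 °C, and pipette 25 mL into each 90 mm dish for a depth of about 4 mm. Let the plates set unstacked, dry them open in the hood for 20 to 30 minutes, then store them inverted and bagged at 4 °C. Spread two or three this week to confirm that colonies are uniform again. If time is short, use bought plates of the same medium from one lot.

For the diameters, aim for 20 to 50 colonies per plate, because crowding also reduces size. Use at least three plates per condition, keep incubation time and temperature fixed, and photograph them with a ruler at agar height. Measure only well separated colonies away from the rim, and average by plate. Before spreading, hold each plate at eye level, where a wedge is easy to spot.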